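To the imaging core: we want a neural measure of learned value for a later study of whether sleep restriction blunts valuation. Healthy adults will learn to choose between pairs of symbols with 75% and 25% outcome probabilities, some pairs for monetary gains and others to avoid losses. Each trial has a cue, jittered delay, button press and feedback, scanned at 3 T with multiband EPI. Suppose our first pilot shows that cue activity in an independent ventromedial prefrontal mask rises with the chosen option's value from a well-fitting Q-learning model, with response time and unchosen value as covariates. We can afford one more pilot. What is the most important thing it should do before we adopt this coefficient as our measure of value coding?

Your coefficient starts as a history of choices and outcomes, which the model turns into a value for each trial. A good fit shows that those numbers predict choices, but it does not show that the brain region carries them, because the same history also produces other quantities.

At the scanner, ventromedial signal can be lost near the sinuses, but dropout would mostly weaken an effect, and you have one. The independent mask deals with selection bias. Feedback responses could leak into the cue estimate, though the jittered delay should limit that if feedback is modelled separately. Simple salience is also a poor explanation, since it should raise activity for threatened losses as well as gains.

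The harder problem is what else learning turns into. As people discover the better symbol, they become surer of their choice, and I would expect them to feel surer when seeking gains than when avoiding losses, even at equal accuracy. Chosen value can therefore track confidence both over trials and between conditions. Unchosen value and response time absorb some of this, but neither measures how sure someone feels. Whatever remains can end up in your coefficient.

That matters when the number reaches the sleep study. Tired participants might value the symbols normally while feeling less certain, and you would report blunted valuation. A repeat session would tell you whether the coefficient is stable, but a confidence signal could be perfectly stable too. Fortunately, your loss pairs offer some separation, since confidence can grow there while chosen value stays negative or falls.

I would spend the pilot on the same task with a confidence rating after each choice and before feedback, then let confidence and chosen value compete to explain cue activity, without orthogonalising either. Beforehand, simulate the design to check that the two are separable at your sample size. Adopt the coefficient only if value retains a convincing effect with confidence included. I am fairly sure this is the most useful test, although whether value will survive it is an open question.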